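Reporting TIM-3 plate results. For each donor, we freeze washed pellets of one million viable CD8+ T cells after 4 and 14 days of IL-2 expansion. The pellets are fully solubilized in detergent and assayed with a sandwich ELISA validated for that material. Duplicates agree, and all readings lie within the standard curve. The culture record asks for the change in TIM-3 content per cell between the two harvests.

1. Use the ELISA values directly. TIM-3 held inside late effectors can reverse an apparent trend when antibodies are applied to intact cells. These pellets were solubilized, so that pool is already included.
2. Read concentrations from the standard curve and multiply by dilution and extract volume to recover the amount per pellet.
3. Divide by cell number, because the record asks for content per cell.
4. Enter each donor's day 14/day 4 ratio as the change in total TIM-3, since pairing accounts for differing donor baselines.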